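# Separating axons from glia in retinal explants after ischemia

Retinal explants taken a week after ischemia and intravitreal injection produce more glial outgrowth than explants from untouched eyes. Some of these glia, identified by the marker GFAP, also express βIII-tubulin, the usual axon label. After six days in culture, dozens of double-positive cells surround a typical explant, compared with a handful in controls. Measuring all tubulin-positive area therefore counts glia as axons, and could exaggerate regeneration in the injured group.

The size of this bias is unknown. Only some glia carry tubulin, mainly around the nucleus, and real axon growth can increase in the same explants. Ischemia is a likely trigger for the glial response, but eye puncture and injection could also be responsible. Co-stain explants from injected eyes even without ischemia, and include punctured, injected sham controls before attributing a difference to ischemia.

Count axons instead of measuring area. After six days in culture, stain for βIII-tubulin, GFAP and nuclei. Working blind to condition, count the tubulin-positive, GFAP-negative fibers that pass 200 µm from the explant edge, around the whole circumference. Axons often run along glial processes, so trace individual fibers, because deleting every GFAP-positive pixel would also remove real axons. Report glial outgrowth and double-positive cells separately. This counting method is in practical use, but the recommendation does not rest on a side-by-side comparison with area.

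If you want to keep using area, or to interpret an existing area result, co-stain explants from several retinas in every group, with single-stain controls for bleed-through. Measure tubulin area with and without glial signal, keeping traceable axons that cross glia. Treat tubulin-positive cell bodies and unresolved overlaps as possibly glial. If this signal is negligible in every group and removing it leaves the group difference unchanged, keep using area. Otherwise, count axons. This check detects possible glial contamination without identifying its cause.

The glial increase is established for adult rat retina after pressure-induced ischemia and injection, grown serum-free on laminin. Practical experience suggests less glial outgrowth in optic nerve crush and glaucoma models, but check before relying on area there or under other conditions. The bias does not arise in purified ganglion cell cultures or axon-only compartments confirmed to lack glia.

For explants from ischemic or injected eyes, count GFAP-negative axons unless co-staining shows that glia add negligible tubulin signal in every group.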